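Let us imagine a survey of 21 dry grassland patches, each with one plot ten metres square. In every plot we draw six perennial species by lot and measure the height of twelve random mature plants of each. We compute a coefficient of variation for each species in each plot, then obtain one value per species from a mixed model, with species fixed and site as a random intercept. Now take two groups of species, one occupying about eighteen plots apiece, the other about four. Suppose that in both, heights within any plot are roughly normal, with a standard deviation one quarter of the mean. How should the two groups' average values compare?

We can begin with one species in one plot. We measure twelve plants and divide their standard deviation by their mean. The true value is 0.25, and our estimate will scatter around it with a standard error of roughly 0.055. A sample of twelve slightly underestimates the standard deviation, by about 2%, so we expect a coefficient of variation near 0.245.

Now we put our two groups side by side. The widespread species enter the lottery in eighteen plots and the restricted ones in four, so we'll measure the widespread ones roughly four or five times as often. Could that extra effort make them look more variable? It could if we used the range of heights, which grows with sample size, or pooled plants across plots, which would add differences between sites. Here, though, every coefficient comes from twelve plants in a single plot. Each has the same expected value and the same small bias, whichever group it belongs to. Averaging more of them improves precision without moving that expectation.

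For illustration, if a species is drawn in half its plots, we have nine values for a widespread one and two for a restricted one. Their standard errors are then roughly 0.02 and 0.04. Some restricted species will never be drawn, but the lottery is blind to height variation, so their absence introduces no bias.

Does the mixed model change this? Species are fixed effects, so sparsely sampled ones aren't pulled towards a common mean. The site intercept adjusts for plots where variation is generally high or low, and since the true coefficient is the same everywhere, it has little to do.

We should therefore expect the two group averages to be essentially equal, both around 0.245, or just under a quarter. Individual restricted species will scatter more widely, in both directions, but the unequal sampling will not create a systematic link between height variation and occupancy.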